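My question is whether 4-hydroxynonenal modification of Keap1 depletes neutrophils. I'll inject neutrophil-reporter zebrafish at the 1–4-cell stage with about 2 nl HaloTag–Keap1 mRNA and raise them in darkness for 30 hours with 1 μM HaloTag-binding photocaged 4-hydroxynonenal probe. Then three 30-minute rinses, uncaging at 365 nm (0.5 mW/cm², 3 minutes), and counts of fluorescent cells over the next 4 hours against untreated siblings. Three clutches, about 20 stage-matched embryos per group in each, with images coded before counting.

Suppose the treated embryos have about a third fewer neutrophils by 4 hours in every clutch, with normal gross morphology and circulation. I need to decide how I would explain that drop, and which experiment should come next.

Untreated siblings share genetics and stage with the treated embryos, but lack the injection, extra Keap1, probe, light and released electrophile. None of those effects cancels in the comparison, so their likely sizes matter.

Light or probe toxicity could reduce counts. However, the light dose is only 0.09 J/cm² at 365 nm, which is unlikely to kill or bleach a third of the neutrophils. The probe is caged, supplied at 1 μM and rinsed out for 90 minutes. Normal morphology and circulation also argue against general toxicity, although they cannot exclude a selective effect.

Released hydroxynonenal could reach other proteins. After washing, though, the supply is limited to about one molecule per HaloTag, liberated beside Keap1. Whatever escapes is diluted among millimolar glutathione and detoxifying enzymes. It would take substantial retained free probe or an exceptionally sensitive second target to explain the loss, making this less likely than action on Keap1.

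Injection and 30 hours of excess Keap1 could also lower the starting count. That deficit would already be present before illumination, whereas counts that start level and diverge over four hours would tie the effect to uncaging. The earliest counts should therefore be checked first.

The likeliest explanation for a drop that develops after uncaging is that Keap1 modification depletes neutrophils, although untreated siblings alone cannot establish it. The next experiment should compare the fusion with HaloTag and Keap1 expressed as separate proteins at matched levels, using identical probe and light. This preserves overexpression and electrophile release while removing targeted delivery. Fusion-injected groups given probe alone, light alone or neither should be included, with counts before uncaging. The expected result is depletion only with fusion, probe and light together. An equal drop with the separated proteins would overturn the Keap1 explanation.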